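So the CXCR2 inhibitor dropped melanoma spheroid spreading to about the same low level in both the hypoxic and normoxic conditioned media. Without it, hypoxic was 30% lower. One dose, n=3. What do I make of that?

It suggests that spreading in both media depends on CXCR2, but it doesn't yet show that CXCR2 explains the hypoxic difference. If the inhibitor pushes everything to the assay's floor, the gap would vanish whatever caused it. Toxicity would look the same.

I'd next run five or six threefold dilutions down from your dose in both media, with matched DMSO and a live/dead stain. Add cytochalasin D at about 1 µM to define the floor, and normalize each spheroid to its starting area. Measure CXCL1 and CXCL8 in the media too.

If the hypoxic medium has less ligand and topping it up restores spreading, reduced CXCR2 signaling is your explanation. Hypoxia often raises CXCL8, though, and too much can slow migration in some cells. If yours are among them, a low inhibitor dose should bring spreading in hypoxic medium back toward the normoxic DMSO level before higher doses suppress it. That window could be narrow, so if the ligands are up, fill in twofold steps around the dose where the normoxic control starts to slow.

If the proportional gap persists at partial inhibition and matching the ligands doesn't close it, look elsewhere, starting with spent medium. Hypoxic cultures use more glucose and release more lactate, so match pH and glucose and retest.

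For the statistics, test the interaction between medium and inhibitor, using independent medium batches as your n. Before claiming CXCR2 dependence, confirm it with an unrelated inhibitor or a knockdown.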